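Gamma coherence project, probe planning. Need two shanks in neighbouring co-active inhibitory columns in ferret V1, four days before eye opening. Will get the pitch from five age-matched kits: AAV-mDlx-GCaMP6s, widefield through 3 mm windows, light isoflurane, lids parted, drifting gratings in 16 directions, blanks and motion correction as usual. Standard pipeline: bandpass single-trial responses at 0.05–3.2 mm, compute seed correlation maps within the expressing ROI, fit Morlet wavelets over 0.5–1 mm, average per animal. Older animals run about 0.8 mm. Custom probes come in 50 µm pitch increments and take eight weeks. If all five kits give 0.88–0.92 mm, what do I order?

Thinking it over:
The tempting order is 900 µm, so how would the pipeline arrive at that number? Vessels and motion can imprint structure on correlation maps, but with correction and blanks I doubt they would produce the same spacing in five kits. A 3 mm window holds only about three cycles, fewer if expression is patchy, which limits precision but should still reveal a neighbouring column. GCaMP6s is far too slow for gamma, though I only need it to locate domains.

The wavelet range bothers me more. The fit can only return something between 0.5 and 1 mm, and it will return something whether or not columns exist. That range suits older animals at 0.8 mm. Four days before eye opening, under isoflurane, gratings might instead drive interneurons in broad, nearly uniform patches. My filter passes structure up to 3.2 mm, so those patches would survive into the correlation maps and favour the largest wavelet available. Many seeds stuck at 1 mm, mixed with some noisy lower fits, could easily average 0.9.

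Agreement between kits would not rescue that, because all five share the same ceiling. And the direction is suspicious: the cortex is growing, so I would expect younger columns to be equally or more closely spaced, yet these would be wider. True 0.9 mm spacing remains possible, but so do coarser spacing and no periodicity at all, and the animal means cannot distinguish them. In the last case my shanks would sit inside one broad active region, and their coherence would say nothing about neighbouring columns.

I won't order on 0.88–0.92 alone. An artefact is a serious risk, though unproven, and a day of reanalysis is cheap against eight weeks. I'll refit the same data out to 2 mm and inspect the seed maps for distinct secondary peaks beyond a trough. Only if the estimate stays put and those peaks sit near 0.9 mm will I order 900 µm.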